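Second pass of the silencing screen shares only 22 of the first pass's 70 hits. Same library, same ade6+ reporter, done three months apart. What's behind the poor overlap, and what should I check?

My best bet is that many of the 70 were weak hits near your cutoff, where small differences in colour decide the call. A modest change in plates between passes would make that worse, since ade6+ colour depends on adenine in the yeast extract, colony size and days of incubation.

Start by plotting the scores from the two passes against each other for every strain. If the 48 lost hits sit just below the second cutoff, and known genes such as clr4 and rik1 appear both times, it is mostly a threshold problem. Normalise to each plate's median and rank on both passes together.

If the controls shifted too, compare yeast extract lots, timing and imaging, and repeat on one tested batch. If the disagreements cluster by plate, look for a swapped or rotated plate, using the empty positions as a fingerprint. Strong hits that vanished individually suggest failed crosses, surviving diploids or mixed wells, so streak those out and check the deletion by PCR.

I wouldn't repeat the whole screen yet. Rearray the hits from either pass in quadruplicate, with scattered wild-type controls and a filler border, and score them blind on low adenine after about four days at 30°C. Also pin them onto PMG with and without adenine for about five days at 32°C. For a pericentromeric reporter, shortlist those with strong or intermediate growth without adenine, whatever their colour, since moderate growth is a better guide to a silencing defect than pinkness. Check that this keeps your mild known mutants, especially at other insertion sites. Prioritise the shared 22 within that list, and confirm by RT-qPCR, because slow growers and pigment mutants can be reproducibly pale with intact silencing.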